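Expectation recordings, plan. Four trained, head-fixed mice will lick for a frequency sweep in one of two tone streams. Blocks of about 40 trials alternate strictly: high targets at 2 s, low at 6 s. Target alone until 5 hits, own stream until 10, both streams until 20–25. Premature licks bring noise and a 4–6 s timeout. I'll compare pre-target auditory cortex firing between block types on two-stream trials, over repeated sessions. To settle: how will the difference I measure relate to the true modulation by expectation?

The measured difference should be a fair estimate of the modulation by expectation in this task, with the right sign and at most slight dilution from the previous block.

The question is whether about 40 trials gives a mouse long enough to update. If the old expectation persisted into the analysed trials, the two conditions would be mixed and their difference would shrink. However, two-stream trials begin only after 10 hits, five on the target alone and five within its own stream. By then the mouse has been rewarded ten times at the new frequency and time, over a minute or more, with no competing stream. These are trained animals switching between two familiar states in strict alternation, so they only need to recognise the switch. Carryover is also corrected quickly, since licking at 2 s in a late block brings noise and a timeout, while waiting for 6 s in an early block loses the reward. Most updating should be over before the analysed trials start, so the block length can stay.

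I'll compare the same window in both block types, within the first 2 s, when both streams are playing and no target has occurred, omitting trials with licks in that window. Each block supplies 10–15 two-stream hits, to be pooled within sessions and summarised per mouse. Because frequency and timing switch together, the result describes their combined expectation.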